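Two sites on a bacterial messenger can pair with the very same bases of a small regulatory RNA. Mutate those bases and both contacts break. Make a compensating change at only one site, and regulation may stay broken, so a true pairing fails its test.

In mammary cells, a mutation meant to detach the gene regulator YAP from its partner TEAD also loosens it from another, SRF. Responses vanish, and TEAD wrongly gets the credit. In both cases, the altered part was doing double duty.

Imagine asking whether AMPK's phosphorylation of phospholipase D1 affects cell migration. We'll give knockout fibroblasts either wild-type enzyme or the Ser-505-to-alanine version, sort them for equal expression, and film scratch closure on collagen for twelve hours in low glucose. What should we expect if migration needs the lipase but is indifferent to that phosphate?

Again we are reading one lesion as one loss, which lets a hidden second loss decide the result. The serine stands where the shared bases and YAP's binding surface stood, and its other duty concerns catalysis: alanine here reportedly leaves no basal activity, though nobody knows why. So expect slow closure. As with YAP, we would claim a requirement that isn't there.

No compensating partner is needed to fix this. Use glutamine, which on the limited evidence available blocks phosphorylation while preserving resting activity. Confirm that activity against wild type and empty vector before filming. Under our supposition, S505Q should migrate normally. For a serine that nobody has tested, make both replacements and keep whichever leaves resting activity intact.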